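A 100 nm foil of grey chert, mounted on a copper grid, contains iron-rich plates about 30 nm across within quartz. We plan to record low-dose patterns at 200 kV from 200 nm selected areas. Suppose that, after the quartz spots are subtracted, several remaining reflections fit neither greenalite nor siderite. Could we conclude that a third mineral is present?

The beam crosses two crystals in succession. Wherever that happens, electrons diffracted by one can diffract again in the other, producing spots that belong to neither lattice.

Here each plate shares its path with about 70 nm of quartz. Extra spots appear at g(mineral) ± g(quartz), survive the subtraction, and could be credited to a mineral that does not exist.

For unknown reasons, quartz amorphizes faster than greenalite or siderite at 200–300 kV, so let the beam remove its reflections before indexing. Calibrate on fresh quartz and save an initial pattern. Illuminate the whole selected area at imaging intensity, avoiding a fully focused probe, until a halo near 4 Å replaces the quartz spots. Record again at the same tilt: double diffraction involving quartz vanishes, while mineral spots stay put. Index the survivors, accepting greenalite when edge-on plates show both 7.2 Å basal planes and the roughly 23 Å superlattice.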